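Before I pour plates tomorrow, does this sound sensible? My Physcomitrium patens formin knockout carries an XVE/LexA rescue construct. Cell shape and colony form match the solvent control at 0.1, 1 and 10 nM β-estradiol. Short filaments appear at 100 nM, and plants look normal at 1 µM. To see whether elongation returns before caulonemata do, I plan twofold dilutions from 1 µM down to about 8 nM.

Yes, pour that series. Close spacing between 0.02 and 1 nM matters when a moss line passes through its rescue stages at those doses, or when its sensitivity is unknown. Yours still looks null at 10 nM, so plates below 1 nM would add nothing. Your dilutions cover the interval where it responds and already include 1 µM. Keep solvent and wild-type controls, score subapical cell length and caulonema frequency at five days, and rank the two processes by the lowest dose that restores each.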